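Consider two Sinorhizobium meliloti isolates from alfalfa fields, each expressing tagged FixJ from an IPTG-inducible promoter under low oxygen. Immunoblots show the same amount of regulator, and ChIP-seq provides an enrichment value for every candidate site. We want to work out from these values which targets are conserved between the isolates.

Enrichment reflects occupancy, which depends partly on phosphorylated protein: abundance times f, where f = shifted/(shifted + unshifted) Phos-tag signal. Fixing abundance leaves f varying perhaps fivefold. Because unphosphorylated protein may favor other sites, either isolate can lose peaks, and counts cannot measure activity.

Raising abundance can partly compensate. Therefore, assay both isolates at low and quadrupled IPTG, measuring f each time. Conserved sites clear identical thresholds in each isolate at some dose. Compare per-site enrichment against f, treating promoters and non-promoters separately. Empirical support is uneven, so test this reasoning by removing the more phosphorylated isolate's kinase.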